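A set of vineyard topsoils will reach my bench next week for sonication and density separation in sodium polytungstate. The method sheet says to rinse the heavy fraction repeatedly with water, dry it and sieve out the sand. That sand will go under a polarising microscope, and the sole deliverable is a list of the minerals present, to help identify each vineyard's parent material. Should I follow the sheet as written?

Rinsing would concern me if these fractions were going into a carbon budget. Three washes strip about a tenth of a topsoil's total organic carbon, so I would then leave the salt in and count it in the fraction mass.

But all I owe is a list of sand-sized minerals. Losing organic carbon does not change what those grains are, whereas dried polytungstate would crust them and obscure the view. I will rinse thoroughly, dry, sieve and identify the grains, just as the sheet says.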